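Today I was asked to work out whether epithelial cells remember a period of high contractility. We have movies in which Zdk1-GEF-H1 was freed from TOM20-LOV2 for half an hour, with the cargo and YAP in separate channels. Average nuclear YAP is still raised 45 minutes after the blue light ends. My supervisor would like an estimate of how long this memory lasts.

Darkness does not guarantee that released cargo is recaptured. This anchor tends to aggregate, so our "memory" could be continuing GEF-H1 stimulation. For each cell, I'll divide the bleach-corrected cytosolic fall in darkness by the rise under light. I'll assess YAP only where that ratio approaches 1 and mitochondria visibly regain cargo, reporting all exclusions.

If few qualify, we need moxBFP flanked by coiled-coil linkers between TOM20 and LOV2. I'd still budget for losing half the cells, although that estimate has thin support and needs a pilot here.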